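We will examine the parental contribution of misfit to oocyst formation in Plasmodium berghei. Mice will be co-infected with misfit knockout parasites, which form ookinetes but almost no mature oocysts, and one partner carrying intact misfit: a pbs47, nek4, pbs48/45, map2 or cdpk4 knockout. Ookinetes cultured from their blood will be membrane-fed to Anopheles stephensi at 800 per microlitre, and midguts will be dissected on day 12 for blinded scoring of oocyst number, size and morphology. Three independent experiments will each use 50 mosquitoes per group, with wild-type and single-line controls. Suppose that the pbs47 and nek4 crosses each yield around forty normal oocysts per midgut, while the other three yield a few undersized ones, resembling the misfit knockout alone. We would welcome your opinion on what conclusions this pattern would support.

The interpretation depends on which gamete each partner contributes. The pbs47 and nek4 knockouts are defective on the female side but make fertile males, so their productive crosses combine an intact paternal misfit with a mutant maternal copy. The pbs48/45, map2 and cdpk4 knockouts are defective on the male side, so their crosses combine an intact maternal copy with a mutant paternal one. Only the first arrangement restores oocysts.

One concern is that the male-deficient lines might be unable to rescue any mutant through their females, creating a false paternal requirement. That would require all three to have a serious female defect as well. They disrupt different processes, namely gamete attachment for pbs48/45 and separate steps of male gametogenesis for cdpk4 and map2, and their females are established as fertile in crosses. A shared failure is therefore very unlikely.

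Another concern is that misfit knockouts self-fertilise, so only some of the ookinetes fed are hybrids. However, selfing also occurs in the successful crosses. To reduce roughly forty normal oocysts to none, hybrids would have to be almost absent with all three partners in every experiment. Since misfit knockout males evidently fertilise and the partners supply fertile females, ordinary variation in mixing ratios would not do this. The single-line controls will show whether leakiness of the pbs47 line contributes oocysts, and the nek4 cross provides independent support.

The pattern would support the conclusion that normal oocyst development requires functional misfit from the male parent. The paternal contribution is sufficient when the maternal copy is disrupted, whereas an intact maternal copy cannot compensate for its absence. This is a paternal effect that becomes evident after fertilisation and ookinete formation. The crosses do not establish imprinting or distinguish among protein delivered by the male gamete, an earlier role in preparing the male genome, and early expression of the paternal allele.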